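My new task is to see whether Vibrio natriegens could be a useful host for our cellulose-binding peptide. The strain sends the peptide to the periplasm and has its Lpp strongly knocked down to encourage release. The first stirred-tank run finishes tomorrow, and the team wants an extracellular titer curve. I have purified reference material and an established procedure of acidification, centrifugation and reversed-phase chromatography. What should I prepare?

I need an assay that counts peptide inside membranes. Heavily Lpp-depleted E. coli sheds outer membrane vesicles in reactors, and acid treatment followed by HPLC can miss almost all the product, probably because it is enclosed. That rests on one peptide in one host, so for this organism it is a possibility I must test. Neither a spike of free reference nor a good microtiter result would rule it out.

I'll spin down the cells and save each supernatant as it is, skipping filters, acid and ultracentrifugation. After heating in SDS sample buffer, several dilutions will go on a Tricine gel with a reference dilution series and a preinduction control. I'll read the intact Coomassie band within the linear range, then divide micrograms by microliters of original supernatant to get g/L.

Early, middle and late samples will also go through chromatography. Agreement within replicate error throughout lets me adopt that more precise assay. If only the gel shows product, I'll confirm the band and report its titer, noting that purification may recover less.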